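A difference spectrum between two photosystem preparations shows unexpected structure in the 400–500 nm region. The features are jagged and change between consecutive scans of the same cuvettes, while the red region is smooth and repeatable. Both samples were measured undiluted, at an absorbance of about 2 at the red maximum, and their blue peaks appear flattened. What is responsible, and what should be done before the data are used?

The samples are almost certainly too concentrated for the spectrophotometer. Photosystems absorb more strongly in the blue than in the red, so an absorbance of 2 at the red maximum implies roughly 3 or more in the Soret region. Only about 0.1% of the light then reaches the detector. Detector noise produces the jagged features that change between scans, while stray light caps the apparent absorbance and flattens the peaks. Subtracting two such spectra leaves mostly artefact.

The 400–500 nm data should be discarded, since smoothing or averaging cannot restore the flattened peaks. Both samples need to be measured again:

- Dilute about fivefold, to a red maximum near 0.4, keeping the whole spectrum below 1. Use the same buffer, with detergent above its critical micelle concentration if the complexes are solubilised. If the samples must stay concentrated, a 1 or 2 mm cuvette does the same job.

- Blank against that buffer and use the same cuvette and orientation for both samples. Record 350–750 nm with a 1–2 nm bandwidth, averaging three to five scans.

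- Check that the absorbance near 750 nm is close to zero. A raised baseline that climbs towards the blue indicates scattering, which a brief spin usually reduces for solubilised complexes.

- Normalise to equal chlorophyll or to the integrated red band before subtracting, because a small concentration mismatch leaves a copy of the whole spectrum in the difference.

The quickest confirmation is a further twofold dilution. The absorbance should halve at every wavelength, leaving the blue to red ratio unchanged. If noise persists at low absorbance, scan buffer against buffer and check the lamp and the beam's alignment with the cuvette.

The red region should also be taken from the new scans, as a repeatable peak can still be compressed at an absorbance of 2. Any smooth blue features that survive dilution and recur in independent preparations can then be interpreted.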